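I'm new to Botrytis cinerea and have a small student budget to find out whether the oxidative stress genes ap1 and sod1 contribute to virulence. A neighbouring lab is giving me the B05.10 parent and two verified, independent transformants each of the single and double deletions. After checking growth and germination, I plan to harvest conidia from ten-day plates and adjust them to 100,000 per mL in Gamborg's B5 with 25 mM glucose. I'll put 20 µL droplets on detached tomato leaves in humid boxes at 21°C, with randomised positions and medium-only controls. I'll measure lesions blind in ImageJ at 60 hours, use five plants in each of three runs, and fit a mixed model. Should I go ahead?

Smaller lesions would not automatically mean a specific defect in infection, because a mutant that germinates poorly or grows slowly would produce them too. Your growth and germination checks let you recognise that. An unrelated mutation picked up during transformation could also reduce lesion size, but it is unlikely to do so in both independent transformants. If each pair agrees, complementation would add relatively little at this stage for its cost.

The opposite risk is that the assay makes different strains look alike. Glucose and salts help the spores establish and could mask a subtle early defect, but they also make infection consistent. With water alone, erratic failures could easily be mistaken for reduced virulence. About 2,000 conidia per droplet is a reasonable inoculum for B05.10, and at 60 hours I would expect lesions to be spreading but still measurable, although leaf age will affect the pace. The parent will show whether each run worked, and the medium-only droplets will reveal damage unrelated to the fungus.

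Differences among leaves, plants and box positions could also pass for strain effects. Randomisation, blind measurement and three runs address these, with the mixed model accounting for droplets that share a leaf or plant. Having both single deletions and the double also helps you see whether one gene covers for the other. Suppose, though, that every mutant matched the parent. Could you tell unimportant genes from a leaf that never tested them? With only one host you could not, however narrow the confidence interval. Which hosts are revealing cannot be worked out beforehand and has to be tested, with only limited experimental evidence so far. Detached tomato tends to mask the defects of oxidative stress mutants, even this double deletion, whereas attached bean and Arabidopsis leaves show them more clearly. A weaker oxidative burst in tomato is only a possible explanation.

I would spend a little of your budget on bean seed and add attached bean leaves to all three runs, with five plants each time and the inoculum you already plan. Putting the parent and double mutant on both hosts in the first run gives an early check for masking. Measure all strains at 60 hours, count failed infections too, and estimate each mutant's effect relative to the parent separately by host. Any negative conclusion should name the assays it covers.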